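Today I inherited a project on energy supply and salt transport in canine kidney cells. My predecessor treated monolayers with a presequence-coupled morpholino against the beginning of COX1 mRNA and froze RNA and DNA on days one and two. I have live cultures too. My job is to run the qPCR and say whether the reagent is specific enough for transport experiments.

The usual approach treats RNA loss from a non-cleaving oligo as an off-target effect, which could make me discard a good reagent. In cultured human cells, COX1 blockade can itself bring a prompt, marked transcript loss, absent in isolated mitochondria. Reports are mixed and mine are dog cells, so I must check.

I'll first establish the block by labeling fresh mitochondrial translation products under emetine. Next I'll obtain 2^(−ΔΔCt) versus untreated monolayers, normalizing separately to a nuclear transcript and several untargeted mitochondrial ones. If COX1 falls both ways and mitochondrial DNA holds, I'll call the loss selective.

I also need an oligo binding roughly 200 bases in, which should reduce neither synthesis nor message. I'll take both readouts for it, for thiamphenicol, and for thiamphenicol plus blocker. Reduced translation is only the proposed cause. Nobody knows why ribosome inhibitors send this RNA down, up or nowhere depending on the lab, so the drug alone cannot disqualify my reagent.

Any later target gets its own measurements, since silenced transcripts needn't behave alike.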